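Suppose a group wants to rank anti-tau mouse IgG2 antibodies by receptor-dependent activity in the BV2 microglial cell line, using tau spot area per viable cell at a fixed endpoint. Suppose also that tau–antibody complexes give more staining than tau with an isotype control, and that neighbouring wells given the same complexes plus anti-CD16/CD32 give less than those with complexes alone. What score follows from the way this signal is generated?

Write the endpoint signal as S = E − L, where E represents tau gained by the cells and L represents tau lost. Engaging Fcγ receptors may change either, so:

S(unblocked) − S(blocked) = ΔE − ΔL.

The sign of this difference determines how to score. It can be negative in neonatal mouse primary microglia continuously given low-dose insoluble tau and mouse IgG1, where active antibodies dim the cells and rewarding brightness reverses the ranking.

In this BV2 assay, blockade reduces staining, so the difference is positive. Receptor engagement adds signal, and brightness is a reasonable readout of the activity being sought.

The usual calculation therefore applies. Within each experiment, average the replicate wells and compute:

Score = S(candidate)/S(isotype).

Show the blocked values alongside to display how much of the increase depends on the receptors. Since one endpoint gives neither an entry rate nor a loss rate, describe the score as a fold increase in cellular tau staining. Place the antibody with the largest increase first.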